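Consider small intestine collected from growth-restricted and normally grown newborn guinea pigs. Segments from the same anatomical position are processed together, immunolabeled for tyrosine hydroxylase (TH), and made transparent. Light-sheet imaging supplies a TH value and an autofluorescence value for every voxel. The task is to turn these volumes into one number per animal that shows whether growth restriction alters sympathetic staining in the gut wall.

Mean intensity is summed signal divided by volume. Let the outer muscle with its myenteric plexus contribute signal M in volume U, and the submucosa with its plexus contribute S in volume V. The desired mean is (M + S)/(U + V).

If the outer layer peels away, this becomes S/V. Total signal falls, and the mean falls whenever M/U exceeds S/V, as is likely for such a richly innervated layer. Yet exposed submucosa resembles a normal exterior, so avoiding visible tears is insufficient.

Incoming mesenteric bundles add signal B in a small volume W, giving (M + S + B)/(U + V + W). Because B/W is very high, the mean rises. An outline based only on autofluorescence can admit this term.

The region must therefore preserve M and omit B, which leads to these steps, performed blind to group.

1. Create 3D surfaces of the entire segment from both channels.
2. View every side for breaks in the muscle that uncover submucosa. This reveals losses that single images barely show.
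3. Confirm both plexuses with TH displayed, using slices for ambiguous areas. Preserve weakly stained intact wall, which may reflect biology.
4. Crop to complete wall, rejecting segments without any.
5. Remove bundles according to their route from outside, since a brightness limit could also subtract from M and S.
6. Omit lumen and mucosa, whose contents and dopaminergic cells can contribute nonsympathetic signal.
7. Apply this mask to the original TH data and divide the sum by the masked volume.

Reinspect the masks in 3D, compare excluded fractions between groups, and vary the boundaries slightly. This argument is anatomical, with limited support from neonatal mice, so gauge the biases by also measuring without trimming. Finally, M and S depend on enzyme content as well as axon abundance, so a claim about density requires fiber length from the same region.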